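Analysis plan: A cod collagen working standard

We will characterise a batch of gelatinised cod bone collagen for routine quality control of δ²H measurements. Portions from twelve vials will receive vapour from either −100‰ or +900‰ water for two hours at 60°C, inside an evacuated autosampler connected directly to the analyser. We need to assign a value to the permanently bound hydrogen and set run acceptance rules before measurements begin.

We will plan for about 6% exchangeable hydrogen, giving a separation near 60‰, with roughly 45–105‰ plausible. We will not derive limits from the commonly cited 17–25%, even scaled down for mild conditions. That range comes largely from offline equilibration, may be inflated by re-adsorbed moisture, and would make sound online runs appear to fail.

Each vial's fraction will be measured as f = (δheavy aliquot − δlight aliquot) / (1000α), with the fractionation factor α set to 1.08. Its assigned value will be (δtotal − f × δexchangeable) / (1 − f), where δexchangeable = α(δwater + 1000) − 1000.

Acceptance will rest on open keratin standards, caffeine and sealed reference waters, with a precision target of about 2.5‰. Fractions of 5–10% will require no action. Those near zero will prompt a vapour delivery check, and those well above 11% will prompt checks for residual moisture and contamination.

Because support for 6% is limited and other laboratories' findings are mixed, we will verify it on the first three vials. We will reassess it if the temperature or technique changes.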